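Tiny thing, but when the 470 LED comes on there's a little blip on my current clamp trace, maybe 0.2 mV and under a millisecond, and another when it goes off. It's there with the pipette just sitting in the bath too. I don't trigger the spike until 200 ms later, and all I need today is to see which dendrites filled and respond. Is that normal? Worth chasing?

That's normal, and it isn't worth chasing today. Since it appears with the pipette in the bath, it's a switching artifact, most likely electrical pickup from the LED driver or its cable. A 0.2 mV blip lasting under a millisecond is long gone by your spike and won't affect which dendrites fill or respond. Just keep the LED on until your imaging window ends, and carry on.

If it ever lands on something you need to measure, block the light path and flash again. If the blip stays, move the LED cable away from the headstage and check the grounding. If it disappears, light is reaching a silver wire, so shade the wire or close down the field stop.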